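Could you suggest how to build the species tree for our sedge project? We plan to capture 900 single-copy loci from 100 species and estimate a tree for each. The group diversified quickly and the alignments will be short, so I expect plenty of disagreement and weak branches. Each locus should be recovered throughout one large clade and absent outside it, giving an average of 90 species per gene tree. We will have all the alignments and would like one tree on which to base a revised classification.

Use hybrid weighted ASTRAL, the usual choice for noisy, conflicting gene trees.

Two kinds of data would change that advice. One is very sparse, scattered sampling. In simulations, the method beats unweighted ASTRAL-III when genes randomly lack 20–60% of species, but for unknown reasons it trails at 80%. From about that level, you would run Asteroid and unweighted ASTER alongside ASTRAL-III, which can itself fail on the sparsest data. The other is a set of loci confined to clades with a substantial share of species absent. As that share grows toward 45%, both ASTRAL versions worsen while support-weighted ASTRID keeps its accuracy.

Your loci do follow clades, but 90 species out of 100 leaves only 10% missing. At that level weighted ASTRAL and weighted ASTRID tie, so the ordinary plan applies.

1. Estimate a maximum likelihood tree for every locus. Leave the weak branches in place, since the weighting will reduce their influence.
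2. Give IQ-TREE each alignment and its tree, and have it compute aBayes branch supports.
3. Collect the annotated trees in `genes.tre`, one Newick tree per line, with species names spelled identically throughout. Include the incomplete trees.
4. Keep the support values on their original scale. The next command converts each support s to (3s − 1)/2, and converting them yourself would apply that change twice.
5. Run `astral-hybrid -x 1 -n 0.333 -i genes.tre -o species.tre`.
6. Root the result on your outgroup and display its branch supports.

Take that tree as your estimate of sedge relationships, and build the classification on its well-supported clades.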